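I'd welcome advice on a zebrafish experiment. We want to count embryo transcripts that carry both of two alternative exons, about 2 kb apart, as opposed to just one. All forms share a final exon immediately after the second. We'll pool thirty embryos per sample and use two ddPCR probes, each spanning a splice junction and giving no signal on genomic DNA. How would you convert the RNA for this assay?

Genomic carryover, the familiar concern, can be left aside because your probes don't detect it. The delicate part is that you are asking whether two features sit on one molecule, while observing only its copies. Copies that cover one feature apiece make companions look like alternatives.

A transcript with both exons could thus yield single-positive droplets, through scattered priming or an early enzyme stop. You would underestimate joint inclusion, and might report isoforms that the embryos hardly make.

I would place one gene-specific primer in the shared final exon, just past the downstream amplicon, and copy about 500 ng of gently extracted, DNase-treated RNA in a tube with SuperScript IV. Don't pool the two reverse primers or add hexamers. Then partition the cDNA with fewer than 20% of droplets positive.

This can hold linkage for close to 3 kb in mammalian samples, but treat it as a candidate in fish. Both in-tube and in-droplet copying can mimic fragmentation, and nobody knows why labs' results differ. First run a synthetic RNA containing both exons, and check that its Poisson-corrected intact fraction agrees with electrophoresis.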